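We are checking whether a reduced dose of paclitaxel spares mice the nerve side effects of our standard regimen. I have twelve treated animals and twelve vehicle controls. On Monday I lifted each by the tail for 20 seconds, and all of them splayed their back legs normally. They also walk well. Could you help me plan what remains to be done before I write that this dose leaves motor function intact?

Extend the suspension to six unbroken minutes, and film it. A mouse with slight nerve damage can keep its legs apart for a minute or two before they drift together, whereas most healthy mice stay splayed to the end. At 20 seconds, the two can look identical.

Once the longer test has ethical approval, hang each animal from a fixed support with its belly toward the camera, and stop if it becomes distressed. Have someone unaware of treatment measure the angle between the hindlimbs at 1–2 and 4–5 minutes, using landmarks and frames agreed in advance. Average each window for each mouse. Your main comparison is the late angle in treated versus vehicle animals, and late minus early shows how far the legs closed.

These timings come from a single demyelinating model and may not transfer to drug effects, so plot every minute and check that your controls mostly stay spread. Add rotarod and nerve conduction tests, because closure has other causes and an open posture cannot rule out neuropathy. For now, you can write "no clasping within 20 seconds."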